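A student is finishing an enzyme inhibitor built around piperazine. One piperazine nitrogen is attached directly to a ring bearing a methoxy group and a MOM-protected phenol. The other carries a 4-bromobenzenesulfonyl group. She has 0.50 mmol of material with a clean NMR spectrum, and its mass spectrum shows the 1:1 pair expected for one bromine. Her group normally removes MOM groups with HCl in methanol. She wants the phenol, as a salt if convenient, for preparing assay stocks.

**Question 1. When does an aryl bromide require a different acid for this deprotection, and does hers?**

Trouble arises when bromine is attached to a very electron-rich ring, especially para to the emerging hydroxyl and ortho to an amino group. The likely explanation is that acid protonates the brominated carbon and halide removes the bromine. With HCl, both the debrominated arene and the aryl chloride can result. The remedy is to generate HBr from acetyl bromide in methanol and isolate the hydrobromide.

Her molecule contains an electron-rich ring, but its bromine is on the other ring, which is deactivated by a sulfonyl group. The oxygen and amino donors cannot activate that carbon across the linker. She should use HCl as usual.

**Question 2. How should she carry out the reaction?**

She should dissolve the 0.50 mmol in about 3 mL of methanol and cool it in ice in a fume hood. Adding 2.0 mL of 1.25 M methanolic HCl supplies 5 equivalents and brings the substrate to about 0.1 M, a reasonable starting point. She should let the mixture warm to room temperature and follow it by TLC of neutralized samples or by LC-MS, leaving it overnight if necessary. Once the starting material is gone, she should evaporate under vacuum, triturate with ether if the residue needs it, and dry the solid to constant weight.

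**Question 3. What should she establish before making the stocks?**

The proton NMR spectrum should lack both MOM singlets while retaining the aryl methoxy signal. LC-MS should show an ion 44 units below that of the protected compound, corresponding to MOM removal, with the 1:1 bromine pair intact. She should assess purity by HPLC. Finally, because the aryl amine can retain HCl, she should determine the salt content by elemental or chloride analysis and use the resulting formula weight for yield and concentrations.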